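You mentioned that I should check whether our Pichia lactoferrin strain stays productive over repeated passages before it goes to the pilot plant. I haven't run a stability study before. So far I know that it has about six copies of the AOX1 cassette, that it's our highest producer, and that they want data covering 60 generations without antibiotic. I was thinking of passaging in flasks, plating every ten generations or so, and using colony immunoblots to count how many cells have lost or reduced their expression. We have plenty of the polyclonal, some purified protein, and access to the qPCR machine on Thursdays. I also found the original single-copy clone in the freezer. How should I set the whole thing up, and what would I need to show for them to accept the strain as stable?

Your plan is sound, but make titre and copy number the main evidence, since colony blots can miss a drop from six copies to four. Agree acceptance criteria with the plant first. I'd propose titre within 20% of the starting value, no copy loss beyond assay error, at least 95% of colonies staining normally, and unchanged product on a Western.

Run three independent lineages from the intended cell bank in antibiotic-free seed medium. Each 1:1,000 dilution regrown to the same density gives ten generations, so you need six passages. Record ODs and freeze glycerol stocks every time.

At each passage, blot about 300 colonies per lineage after methanol induction. Include the starting strain, single-copy clone, untransformed host and a purified lactoferrin spot. Use the host as your negative, since a strong secretor on buffered complex agar may saturate the stain even without methanol. If the single-copy clone looks as dark as the starting strain, try a shorter induction or score only for complete loss. Retest pale colonies from the master plate.

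Then revive generations 0, 20, 40 and 60 together, induce in triplicate, and measure titre per biomass by ELISA against your purified protein. Batch the genomic DNA for one Thursday, normalizing lactoferrin to ARG4 or ACT1 with the single-copy clone as calibrator.

Also check copy number after a full-length induction of generation 60, because expression burden can favour cells that have looped out cassettes. If the strain declines late, ask whether a shorter generation limit covers their process, or test a lower-copy clone.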